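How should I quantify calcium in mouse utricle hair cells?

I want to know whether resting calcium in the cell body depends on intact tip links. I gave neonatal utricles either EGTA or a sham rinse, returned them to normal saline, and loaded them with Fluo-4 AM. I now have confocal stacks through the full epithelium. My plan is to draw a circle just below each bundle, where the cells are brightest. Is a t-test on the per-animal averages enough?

Best answer: Move the circles before choosing a test. The region under the cuticular plate is crowded with mitochondria and vesicles that appear to trap Fluo-4. It stays bright without transduction, even after brief room-temperature loading, so your circles could miss a real drop. Measure the lower half of each cell.

Reslice along the long axis and plot bundle-to-base intensity for several sham and EGTA cells. Draw a box from the midpoint of the soma to just inside its basal pole. If bright puncta reach into it, lower the top edge by the same rule in both groups. Discard very bright, extruding cells and those with splayed bundles, but keep cells that are merely dim. Divide each box's mean intensity by the matched sham mean, and then average by animal.

In chick cochlea, you would expect tip-link breakage to roughly halve this basal signal. The size may differ in mouse utricle, and trapping is inferred from the puncta's appearance and unresponsiveness, so let your own profiles confirm where the boundary belongs.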